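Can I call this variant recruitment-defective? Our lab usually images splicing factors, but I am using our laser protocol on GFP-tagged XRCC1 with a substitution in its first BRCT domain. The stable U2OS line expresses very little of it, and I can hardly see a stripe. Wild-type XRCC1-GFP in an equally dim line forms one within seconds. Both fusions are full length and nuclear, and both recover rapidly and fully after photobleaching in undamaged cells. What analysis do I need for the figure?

Stripe intensity depends on how much protein is available as well as on how well it binds the damage. That becomes a problem when most molecules are occupied elsewhere, as appears to happen with the splicing factor SNRPA1 at low expression. In such cases, extra expression or a short block of transcription or splicing can uncover recruitment that untreated cells hide.

Your bleaching result settles that concern, because both fusions are already freely exchanging. The wild-type stripe also shows that this expression level is adequate. You can make the ordinary comparison and read a weaker stripe as impaired recruitment, without adding inhibitors or an expression series.

1. Image both lines in the same session, using identical laser power, track size and any presensitization. Choose nuclei of similar starting brightness.

2. Take several baseline frames, then record immediately after damage and continue for several minutes. This separates a delayed response from a reduced one.

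3. Confirm comparable damage with an independent marker, such as γH2AX staining, and check that plain GFP does not collect at tracks.

4. Subtract background from every measurement and work out R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Place the track outline using the laser coordinates, so that cells with invisible stripes are measured fairly.

5. Apply the same formula to unirradiated regions to learn how far R strays from one by chance. Only rises beyond that range count as recruitment.

6. Compare peak R minus one between the lines, treating independent experiments as your replicates. Report time to peak only where there is a measurable peak.

If the difference holds across repeats, call the variant recruitment-defective under these conditions. That would fit the role of the first BRCT domain in binding poly(ADP-ribose) at breaks, although you would need a binding assay to show that your substitution disrupts that particular interaction.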